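Anyone imaging calcium in inner-ear hair cells would assume that the bright upper cell body is worth including. Yet it keeps glowing when cytosolic calcium falls, probably because organelles trap dye, and including it shrinks the measured drop.

Neuroscientists likewise expect flickering bars to reveal why a neuron prefers one direction of motion. But each bar excites many overlapping inputs, whose sum conceals their differing shapes. Both readouts merge parts that behave differently.

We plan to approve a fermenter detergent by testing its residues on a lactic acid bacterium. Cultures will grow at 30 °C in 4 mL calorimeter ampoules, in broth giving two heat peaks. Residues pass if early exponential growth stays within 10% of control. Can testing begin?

Not yet, because one score covers distinct responses, and whatever stays steady can hide what moves. Early growth may resemble the persistent glow, while maximal rate and nutrient saturation merge like the neuron's inputs. A disruptive residue could pass.

Additives can leave initial growth intact while changing a later phase, or shifting both parameters so that they compensate. These parts can't be imaged separately, so fit them:

1. Plot heat flow P against cumulative heat H.
2. Segment by peaks and shoulders, keeping H cumulative.
3. Fit each phase to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 marks nutrient exhaustion.
4. Compare maximal rate r0 and half-saturation constant Hf with the control's, phase by phase. Larger Hf means lower apparent affinity.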